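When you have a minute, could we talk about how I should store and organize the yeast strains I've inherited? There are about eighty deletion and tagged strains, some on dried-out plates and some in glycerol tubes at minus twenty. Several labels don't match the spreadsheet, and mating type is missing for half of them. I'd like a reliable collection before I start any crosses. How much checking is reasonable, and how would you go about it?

I'd rescue everything now, give all eighty a cheap phenotype check, and save PCR for doubtful strains and those you'll actually cross. Allow two to three weeks, part time.

- Revive them first, since neither dried plates nor minus twenty is reliable storage. Photograph the labels, streak on YPD and allow up to five days at 30°C, or 25°C for anything possibly temperature sensitive. Use selective medium for plasmid carriers. For dried plates, drop a piece of colony-bearing agar into liquid YPD for a few days, then streak.
- Freeze as soon as they grow, in 15 to 20% glycerol at minus eighty. Give each isolate a permanent number and keep duplicates in separate freezers. Treat conflicting plate and tube versions as separate strains.
- Check markers from single colonies by replica plating onto the relevant dropout and drug plates. Include YP glycerol to catch petites.
- Test mating type on all of them. Assuming these are budding yeast, cross to a and alpha testers with complementary auxotrophies and select diploids on minimal medium. Use MAT PCR for prototrophs and nonmaters, which may be diploid.
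- Confirm identity by colony PCR, because markers can't distinguish two kanMX deletions. For deletions, check a locus-specific junction and absence of the open reading frame. For tags, check the junction and confirm expression by blot or microscopy.

Keep one spreadsheet with number, box position, original label, background, genotype, mating type, source and checks completed, clearly separating claimed from verified genotypes. Make your master stocks from the colonies you verified, and scrape from them without thawing.

If a strain fails its checks, test a few more colonies, then reorder or remake it unless it's irreplaceable. Keep the originals until the new stocks have regrown, and ask the previous owner for notebooks and primer lists now. In your first crosses, look for good spore viability and 2:2 marker segregation as a final check.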